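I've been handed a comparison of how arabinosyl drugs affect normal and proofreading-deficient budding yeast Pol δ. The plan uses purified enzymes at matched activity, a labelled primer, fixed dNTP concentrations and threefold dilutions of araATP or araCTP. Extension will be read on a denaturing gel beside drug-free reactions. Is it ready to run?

Drugs of this family normally depend on their recipient to activate them, and a recipient that can't do so looks resistant whatever its target is like. That happens with araA and araC in living yeast. On defined medium lacking thiamine, adenine, uracil and leucine, enough gets in, but little receives its first phosphate until human adenosine and deoxycytidine kinases are supplied.

For that to mislead me, an activation step must lie between what I add and what the polymerase uses. Here there is none, because araATP and araCTP are already the active triphosphates. I'll run the dilutions as written, normalise each lane to its drug-free reaction, and compare the two inhibition curves.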